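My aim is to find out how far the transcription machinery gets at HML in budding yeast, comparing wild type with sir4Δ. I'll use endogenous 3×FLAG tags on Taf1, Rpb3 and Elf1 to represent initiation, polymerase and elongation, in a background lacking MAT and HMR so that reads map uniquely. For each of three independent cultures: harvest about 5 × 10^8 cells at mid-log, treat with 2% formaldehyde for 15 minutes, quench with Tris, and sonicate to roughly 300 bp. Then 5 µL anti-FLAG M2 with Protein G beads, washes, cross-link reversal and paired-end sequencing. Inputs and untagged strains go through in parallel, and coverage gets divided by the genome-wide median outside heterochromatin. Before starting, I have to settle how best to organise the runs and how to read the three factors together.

I am comparing each factor with itself across two genotypes, so antibody and cross-linking efficiencies should largely cancel. Could capture nevertheless fail and mimic absence? A general failure would show at active genes in the same sample and at HML in sir4Δ. To fool me, it would have to be specific to silent HML. Formaldehyde is small and works well in Sir-bound chromatin, and the epitope is exposed after detergent treatment and shearing, so that seems unlikely. Very brief visits could still fall below detection.

Shearing may cancel less well, because silent chromatin can fragment and solubilise differently from the same locus when open. A genome-wide median will not correct that local effect, but genotype-matched inputs and untagged strains will reveal it. It would have to cause a severalfold loss to imitate full exclusion, and I expect less.

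The median itself also has to be comparable. Without MAT and HMR, wild type behaves as an a cell, while sir4Δ expresses HMLα and behaves as α. That changes a few dozen genes, far too few to move the median appreciably. With no a1 present, there is also no a1/α2 repression to dampen the expressed reference.

I would go ahead, running each replicate as a complete batch containing both genotypes, all three tags and the untagged strains, with matched harvest density, fixation and shearing. I would read each factor against its own background and sir4Δ signal, using housekeeping genes to confirm recovery, since peak heights are not comparable between proteins. If all three are absent only in wild type, the block lies at or before stable TFIID recruitment. Taf1 alone indicates a block before polymerase loading, Taf1 with promoter-proximal Rpb3 but no Elf1 suggests failure to enter elongation, and all three suggest a later block. With 300 bp fragments and such short genes, I would trust these combinations more than fine positional differences.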